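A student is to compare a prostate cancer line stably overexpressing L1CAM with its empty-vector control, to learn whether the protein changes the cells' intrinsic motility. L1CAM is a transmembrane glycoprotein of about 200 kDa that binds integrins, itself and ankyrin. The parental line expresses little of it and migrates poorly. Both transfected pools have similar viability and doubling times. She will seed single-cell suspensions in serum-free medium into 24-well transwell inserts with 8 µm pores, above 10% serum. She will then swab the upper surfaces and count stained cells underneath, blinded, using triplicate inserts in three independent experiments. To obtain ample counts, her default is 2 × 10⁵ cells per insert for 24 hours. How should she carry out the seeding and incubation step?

Your similar viability and doubling times make growth an unlikely source of bias over 24 hours, and blinded counts across independent experiments take care of scoring. The serum gradient will weaken overnight, but it does so for both pools, and a poorly migrating line probably needs that time.

The cell number needs a closer look. A standard 24-well insert has about 0.33 cm² of membrane. A rounded cell 15 to 20 µm across covers roughly 180 to 310 µm², so 2 × 10⁵ cells would cover 0.35 to 0.63 cm². That is one to two complete layers before any spreading, so however well she dissociates them, nearly all will be touching once they settle.

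Crowding might be tolerable if it affected both pools equally, but L1CAM binds itself on neighbouring cells. The overexpressing cells would have 24 hours to stick together in clusters or sheets, which pass poorly through 8 µm pores, while the controls largely lack that extra adhesion. Fewer cells underneath could then look like lower motility, or a real increase could be hidden. Contact-dependent L1CAM signalling could also push the count upwards. None of this is certain, but it would confound a claim about intrinsic motility, and replication would simply reproduce it.

Shortening the incubation would not remove contacts that form on settling, and it would cost her counts. Lowering the density tackles the cause. At 2 × 10⁴ cells, only about 10 to 20% of the membrane is initially covered, and even 2% migration would give 400 cells per insert.

I would therefore have her seed about 2 × 10⁴ well-dissociated cells per insert for both pools, spread evenly and straight after resuspension, keep the 24-hour incubation, and count the whole underside. As the one precaution, she should inspect the upper surface after settling and again before swabbing, to confirm that both pools remain mostly single cells, and lower the density for both if they do not.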